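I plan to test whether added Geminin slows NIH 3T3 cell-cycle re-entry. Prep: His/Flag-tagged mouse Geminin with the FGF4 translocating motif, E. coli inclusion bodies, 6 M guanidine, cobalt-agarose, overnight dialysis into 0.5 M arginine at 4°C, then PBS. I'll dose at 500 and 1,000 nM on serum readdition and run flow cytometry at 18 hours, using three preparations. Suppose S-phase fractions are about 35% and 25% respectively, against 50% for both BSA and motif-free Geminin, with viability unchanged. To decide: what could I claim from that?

My first question is whether tagged Geminin will work after guanidine. It is small and largely disordered, and binds Cdt1 through a dimeric coiled coil, a structure that usually reassembles readily. Incomplete refolding would most likely lower the active dose and weaken the effect. That would matter for a negative result or a potency comparison with native protein, but it hardly explains a graded reduction across three preparations.

Could something else in the preparation be responsible, such as endotoxin or residual arginine? It would have to halve the S-phase fraction while sparing cells given similarly prepared motif-free Geminin. That seems unlikely, and unchanged viability also argues against membrane damage from the hydrophobic motif.

Then I consider the timing. A lower fraction could mean that cells had already left S phase, but 18 hours falls around the first S-phase wave in these cells, so that would need a marked acceleration. Delay is much more plausible, since quiescent cells must license their origins again and Geminin inhibits licensing.

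I'd claim that Geminin carrying the translocating motif dose-dependently reduces progression into S phase after serum readdition, from 50% to about 35% and 25% at 18 hours. Those are relative reductions of 30% and 50%, without loss of viability, and the requirement for the motif supports action inside the cell. That supports slowed re-entry as measured by S phase, while leaving open how long the delay lasts and whether Cdt1 binding mediates it.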